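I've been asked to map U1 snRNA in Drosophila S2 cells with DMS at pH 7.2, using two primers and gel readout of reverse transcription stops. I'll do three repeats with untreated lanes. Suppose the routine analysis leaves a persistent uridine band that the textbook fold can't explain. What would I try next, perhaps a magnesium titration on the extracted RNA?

I would be explaining odd reactivity without knowing exactly what had reacted. Cells can rework a residue while leaving its sequencing identity intact, and the difference in chemistry can masquerade as a difference in shape.

My U could be pseudouridine, apparently the better DMS substrate in human RNA. A titration wouldn't identify it, and I might claim a special fold on false grounds. Published experience is mixed, and I can't assume that flies behave alike.

So I'll plot the band as a possible pseudouridine, omit it from folding restraints, and test it first. I'll give 30 micrograms of unprobed RNA 0.17 M CMCT for 10 minutes, then four hours in pH 10.4 carbonate, both at 37 °C. If it stops reverse transcription there and my control without CMCT doesn't, I'll report a probable pseudouridine.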